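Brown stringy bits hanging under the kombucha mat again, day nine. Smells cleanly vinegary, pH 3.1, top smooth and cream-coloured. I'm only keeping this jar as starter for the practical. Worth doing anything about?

No, those are ordinary yeast strands, and the smell, pH and smooth top all describe a healthy starter.

Keep it at room temperature under a tightly woven cloth. If the practical is more than two weeks away, refresh it 7 to 10 days beforehand, using 10 to 20% of the liquid in cooled tea with 50 to 80 g/L sugar. Only discard it if you see dry, fuzzy mould or fly larvae.

On the day, stir before dispensing so every group gets a similar inoculum, and strain out the strings if they clog the pipettes.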